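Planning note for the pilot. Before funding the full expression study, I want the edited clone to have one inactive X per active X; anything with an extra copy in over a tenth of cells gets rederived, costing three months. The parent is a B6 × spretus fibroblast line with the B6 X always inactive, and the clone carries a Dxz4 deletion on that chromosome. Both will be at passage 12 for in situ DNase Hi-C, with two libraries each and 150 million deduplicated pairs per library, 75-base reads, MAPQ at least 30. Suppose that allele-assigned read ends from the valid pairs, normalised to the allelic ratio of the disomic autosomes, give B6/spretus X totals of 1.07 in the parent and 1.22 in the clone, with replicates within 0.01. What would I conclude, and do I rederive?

Read as copy number, 1.22 divided by 1.07 is 1.14, suggesting an extra B6 X in about 14% of cells if the parent has none. That would cross the rederivation threshold, so the question is whether these totals measure copies alone.

Sampling noise is no explanation at this depth with replicates within 0.01, although replicates share any systematic bias. Mapping preference for the B6 reference could survive autosomal normalisation, because variant density differs on the X, but it should be common to both lines and largely cancel. Passage is matched. The deleted sequence is a tiny part of the chromosome, and its loss would lower the B6 total.

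However, a read end enters these totals only after its chromatin has been cut by DNase, ligated and retained as a valid pair. Yield per chromosome therefore depends on accessibility and folding as well as abundance. Dxz4 forms the hinge between the two superdomains of the inactive X, and deleting it reorganises the very chromosome in the numerator. A more open or differently folded B6 X could yield more valid pairs with no additional DNA. Neither the autosomes nor the parent can correct for an effect specific to the edited chromosome. It is not established that this would amount to 14%, and a real gain during cloning is also plausible. Both would produce the same reproducible totals.

The supportable conclusion is that the clone's B6 X is about 14% more represented in the libraries, with its copy number unresolved. Since the criterion concerns a fraction of cells, direct counting is the appropriate test, and it takes days to weeks against three months.

Rederivation should not start on this result, a judgement that can be made with high confidence. Instead, score about 500 nuclei per line by DNA FISH, using an X probe together with one inside the deletion, which distinguishes the clone's two X chromosomes, and the parent as a baseline for split signals. Rederive only if more than a tenth of the clone's cells carry an extra inactive X per active X.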